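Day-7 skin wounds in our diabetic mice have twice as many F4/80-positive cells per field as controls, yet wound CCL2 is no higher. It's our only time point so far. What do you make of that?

My best bet is that inflammation is failing to resolve. Macrophages are usually declining by day 7 in normal wounds but linger in diabetic ones. Today's count reflects earlier recruitment, survival and proliferation, so it needn't match today's CCL2, and you may have missed an earlier difference.

The next possibility is continued recruitment, driven by a larger supply of blood monocytes, common in diabetic mice, or by other signals such as CCL7. Local proliferation could also contribute. Sampling matters too, since diabetic wounds have less granulation tissue, so twice as many per field needn't mean twice as many per wound.

Start with the sections you have. Count across the whole wound, scoring edge and bed separately, and co-stain for Ki67 and cleaved caspase-3. Add Siglec-F, because eosinophils also express F4/80.

Then collect unwounded skin and days 1, 3, 7 and 14, with five or six mice per group at each point. Measure CCL2 protein, blood monocytes and absolute wound counts by flow, including Ly6C and CD64. Abundant Ly6C-high cells at day 7 would favor ongoing entry, while mostly Ly6C-low cells would favor persistence, or proliferation if Ki67 is raised. If you can afford only one more time point, take day 3. Should that leave it unclear, a 24-hour transfer of labeled monocytes tests entry directly.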